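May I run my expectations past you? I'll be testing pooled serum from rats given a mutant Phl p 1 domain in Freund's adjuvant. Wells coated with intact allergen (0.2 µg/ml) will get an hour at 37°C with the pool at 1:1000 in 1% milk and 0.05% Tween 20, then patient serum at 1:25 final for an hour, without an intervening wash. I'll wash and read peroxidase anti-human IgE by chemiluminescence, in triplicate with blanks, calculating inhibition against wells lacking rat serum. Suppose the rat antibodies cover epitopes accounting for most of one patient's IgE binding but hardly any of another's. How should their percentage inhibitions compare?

If this comparison misled me despite clean blanks and tight triplicates, I'd first suspect the reference wells, since they lack rat serum altogether. Could serum proteins or adjuvant-induced antibodies lower the signal by themselves? At 1:1000, I estimate roughly 60 µg/ml of rat protein, against thousands from the milk and human serum. Antibodies to adjuvant components have no obvious target on Phl p 1, and unbound rat material is washed away before detection. Interference would have to be large and patient-selective to erase the contrast, whereas I'd expect a small, shared offset at most. An adjuvant-only serum would measure that.

Next I wonder whether IgE could displace the rat antibodies. They have an hour's head start, remain present because there is no wash, and face only a light allergen coating. Specific IgG from an immunised rat should also considerably outnumber specific IgE at these dilutions. Incomplete occupancy could reduce the inhibition, but wouldn't reverse the ranking.

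So I expect substantial inhibition for the first patient, plausibly above half and approaching the covered share of IgE binding if the rat antibodies saturate their sites, and little inhibition for the second. Because each patient is compared with their own uninhibited signal, differing IgE levels should largely cancel.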